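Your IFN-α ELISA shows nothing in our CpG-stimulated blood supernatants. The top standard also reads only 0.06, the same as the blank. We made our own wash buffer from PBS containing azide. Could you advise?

The azide in your wash buffer is the most likely cause, because it inhibits horseradish peroxidase (HRP), the usual ELISA detection enzyme. With the top standard reading the same as the blank, the assay has failed, and your samples may still contain IFN-α.

Please repeat on fresh strips using the supplied wash buffer, or azide-free PBS with 0.05% Tween 20 if the protocol allows. Remake any diluents prepared from that PBS, and rinse the wash bottle or plate washer thoroughly.

Before using more sample, mix a little conjugate, freshly diluted without azide, with TMB substrate. It should turn blue within a minute or two. If it does not, the conjugate or substrate needs replacing. If it does, run just a standard curve and blanks. The top standard should typically exceed an OD of 1.

Should the curve stay flat, reconstitute a fresh standard and confirm that the detection antibody and conjugate were added in order. If the wells turn yellow after stopping but still read low, check that the reader is set to 450 nm. If none of this helps, send us the lot number and raw readings.

Meanwhile, keep the supernatants at −80°C. When you rerun them, try neat or the minimum recommended dilution first, as whole-blood IFN-α can be low, especially with class B CpG, which induces far less than classes A and C. Even class C may induce little or no interferon in short stimulations of ACD-anticoagulated blood. This may not hold in your setup, so if the curve recovers but the samples stay blank, compare your CpG in the same donor's blood and PBMCs, with R848 as a positive control.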